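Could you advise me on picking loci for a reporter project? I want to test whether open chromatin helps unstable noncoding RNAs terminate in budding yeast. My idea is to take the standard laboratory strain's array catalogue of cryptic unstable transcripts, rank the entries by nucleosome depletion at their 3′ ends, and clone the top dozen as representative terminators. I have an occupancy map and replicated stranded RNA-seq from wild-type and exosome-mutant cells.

Ranking the full catalogue is the usual route, but it favours suspect entries: the fifth or so that mutant RNA-seq doesn't recover carry most of the 3′ dip. Wrongly labelled transcripts are the best explanation, ahead of sharper ends or neighbouring genes.

First compute (mutant + 1)/(wild type + 1) from depth-normalised coverage and call regions raised about twofold or more. Confirm entries sharing at least 25% of either length with a call, and profile the two groups separately. Clone from the confirmed group, without treating deep depletion as representative.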